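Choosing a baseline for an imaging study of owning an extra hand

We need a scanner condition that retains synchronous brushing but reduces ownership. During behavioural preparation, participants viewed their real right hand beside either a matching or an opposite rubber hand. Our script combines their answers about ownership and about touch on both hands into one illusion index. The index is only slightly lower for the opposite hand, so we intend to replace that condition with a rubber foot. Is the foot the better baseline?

Rescore the ratings before you decide, because you may be discarding the more informative baseline. An opposite rubber hand beside a visible real hand can lose ownership while the feeling of being touched on both hands persists. An index containing both experiences would then move only slightly, even though the manipulation worked.

For every participant, compute matching minus opposite using only ownership items, preferably ones that do not mention side. Test this difference against zero. Compute the touch difference separately, then test the ownership difference minus the touch difference against zero as well.

If ownership falls clearly and touch stays similar, the opposite hand suits your purpose, since it varies ownership while roughly matching the felt touch. A foot usually gives a much larger ownership drop, but it also changes the object and may reduce duplicated touch, making the brain contrast harder to interpret. The subtler hand contrast will probably need more participants.

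There is only modest evidence that touch is preserved, so run an equivalence test on your ratings before describing the conditions as matched.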